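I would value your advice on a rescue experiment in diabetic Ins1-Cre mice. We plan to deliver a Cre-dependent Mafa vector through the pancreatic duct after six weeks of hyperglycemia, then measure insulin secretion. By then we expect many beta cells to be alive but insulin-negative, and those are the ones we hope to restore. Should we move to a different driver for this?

Most people would stain for insulin and write off the negative cells. Yet in neonatal cortex after prenatal valproate, marker-negative neurons contain Cre, which may outlast transcription, and are reachable by virus. Your islets need their own test.

At week six, stain about three diabetic and three control pancreases for Cre with insulin, and separately with Ins1 transcript. If Cre falls, deliver earlier. If Cre counts hold as the insulin-negative share rises, pilot the vector with Cre-negative controls, keep your driver, and include transduced insulin-negative cells when comparing groups.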